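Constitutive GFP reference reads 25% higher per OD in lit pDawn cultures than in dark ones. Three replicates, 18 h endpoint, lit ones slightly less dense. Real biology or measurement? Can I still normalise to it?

It's probably real, and I wouldn't normalise to it yet. Dividing by a reference that rises 25% would cut your apparent induction by 20%. These are the causes I'd consider, likeliest first.

1. Lit cells grow more slowly, from expression burden or the light itself, so stable GFP is diluted less. An 18 h endpoint also mixes in stationary-phase differences. Sample at matched OD in exponential phase, around 0.3 to 0.5, and lower the light dose if growth still differs.
2. The dark value is suppressed. pDawn makes the most cI repressor in the dark, and high cI can lower expression of genes with no designed cI site, though that depends on the construct.
3. OD is misleading you, because induction changes cell size or dense cultures exceed the reader's linear range. Wash and dilute into PBS, then subtract a GFP-free control given the same light.
4. The pDawn output is contributing, through spectral bleed if it's fluorescent or readthrough if GFP sits downstream. Check a strain without GFP for the first, and add a terminator for the second.

The quickest test is cytometry on lit and dark samples. If GFP per cell is unchanged, blame the bulk measurement. In the next run, include the reference with empty pDawn and with empty pDusk, the same sensor without the cI inverter. A shift with both points to light or LED heating, with empty pDawn alone to the inverter, and with neither to your expressed protein.

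If the reference agrees between conditions at matched OD, normalise to it there. Otherwise, report output per OD or per cell with GFP alongside. A large induction in your existing data stands either way.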